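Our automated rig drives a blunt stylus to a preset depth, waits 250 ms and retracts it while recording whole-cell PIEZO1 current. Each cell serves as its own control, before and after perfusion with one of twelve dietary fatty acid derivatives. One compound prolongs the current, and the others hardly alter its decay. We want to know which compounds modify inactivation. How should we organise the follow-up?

Your traces arise from two overlapping processes. Channels inactivate, and they probably also deactivate as the cell relaxes beneath the parked stylus, shedding perhaps over half the force within a tenth of a second. A compound could weaken inactivation greatly while the decay barely moves. Pairing recordings reduces scatter but leaves this bias intact.

Take all twelve compounds, plus vehicle, to cell-attached pressure clamp. Use a high-potassium bath and a −60 mV holding potential. Map responses with 500 ms suction steps to −80 mmHg, resting between them, since a compound may shift sensitivity. At three pressures near each curve's plateau, calculate peak over end-of-step current and average the values.

Next measure availability by delivering −60 mmHg from rest and again straight after 500 ms at −20 mmHg. Reduced inactivation lowers the first ratio and preserves more of the conditioned response. List a compound as inactive on inactivation only when both resemble vehicle.

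Not every laboratory finds the same discrepancy, so plot stylus effects against suction effects to judge yours.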